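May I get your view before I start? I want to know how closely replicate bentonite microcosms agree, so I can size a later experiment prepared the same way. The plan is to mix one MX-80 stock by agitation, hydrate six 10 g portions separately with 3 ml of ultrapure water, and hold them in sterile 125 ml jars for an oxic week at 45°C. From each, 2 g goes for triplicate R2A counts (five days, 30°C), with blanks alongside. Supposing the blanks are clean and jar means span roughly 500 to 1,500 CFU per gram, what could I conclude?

My first thought is that 3 ml of water won't wet 10 g of MX-80 evenly. The clay swells on contact and slows further penetration, so jars could differ in their wet lumps, and a 2 g sample could catch a wetter or drier patch. That could plausibly contribute much of a threefold spread. But the later experiment will be prepared and sampled the same way, so this variation belongs in the estimate. It would only mislead if I attributed it all to biology.

Could anything run out? Roughly 115 ml of air holds about 1 mmol of oxygen, enough to oxidise some 12 mg of carbon, far more than this sparse community is likely to respire in a week. Saturating that headspace at 45°C takes about 8 mg of the 3,000 mg of water, so closed jars should stay both oxic and moist.

Then I'd check counting noise. Assuming 0.1 ml of a tenfold suspension per plate, I'd expect 5 to 15 colonies, or about 30 per triplicate, giving roughly 18% Poisson error. Six values typically span 2.5 standard deviations, so your range implies a standard deviation near 400 CFU per gram, or 40%. Subtracting variances leaves about 35% from other sources. Counting is therefore the smaller part, though it would rival the rest if you plated a quarter as much clay.

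I'd conclude that microcosms prepared and assayed this way agree within about threefold, with a coefficient of variation near 40%, or a standard deviation of roughly 0.19 log10 units. That is a usable planning figure, suggesting about seven jars per group to detect a twofold difference at 80% power and 5% significance. Six jars fix the standard deviation only loosely, so I'd lean towards ten and keep the mixing, sampling and plating unchanged.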